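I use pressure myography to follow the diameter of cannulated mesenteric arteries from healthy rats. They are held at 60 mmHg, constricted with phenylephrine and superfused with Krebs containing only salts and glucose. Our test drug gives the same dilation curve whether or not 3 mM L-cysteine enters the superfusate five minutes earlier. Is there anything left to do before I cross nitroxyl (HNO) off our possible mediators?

Yes, because those curves cannot exclude HNO. In chelator-free Krebs, these arteries can relax almost normally to a genuine HNO donor despite that dose and timing of cysteine. EDTA restores the block, and measuring diameter leaves the bath chemistry unchanged.

Add about 26 µM EDTA to every solution. Retest your drug beside the HNO donor Angeli's salt, each with and without cysteine. Confirm that Angeli's salt is inhibited in healthy vessels, since success in diseased ones cannot substitute. A right-shifted curve or smaller maximal dilation to your drug then supports, but cannot prove, HNO involvement.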